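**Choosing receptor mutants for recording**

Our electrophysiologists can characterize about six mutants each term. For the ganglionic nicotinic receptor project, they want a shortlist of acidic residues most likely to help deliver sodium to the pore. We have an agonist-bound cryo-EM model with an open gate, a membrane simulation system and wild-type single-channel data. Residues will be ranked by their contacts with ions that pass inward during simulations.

1. Before counting contacts, run four agonist-bound, 1 µs simulations without voltage or backbone restraints. Frozen deposited coordinates can keep lateral entrances narrow, suppressing inward current and hiding the residues you want.
2. Take at least two representative, still-hydrated snapshots after entrance widths plateau, because early frames retain the constriction.
3. Apply voltage with each backbone held to its snapshot at 5 kcal/mol/Å², which prevents distortion.
4. Check both current directions against wild-type data, since this lightly tested correction can be incomplete.
5. Shortlist residues contacted across snapshots, because individual frames differ.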